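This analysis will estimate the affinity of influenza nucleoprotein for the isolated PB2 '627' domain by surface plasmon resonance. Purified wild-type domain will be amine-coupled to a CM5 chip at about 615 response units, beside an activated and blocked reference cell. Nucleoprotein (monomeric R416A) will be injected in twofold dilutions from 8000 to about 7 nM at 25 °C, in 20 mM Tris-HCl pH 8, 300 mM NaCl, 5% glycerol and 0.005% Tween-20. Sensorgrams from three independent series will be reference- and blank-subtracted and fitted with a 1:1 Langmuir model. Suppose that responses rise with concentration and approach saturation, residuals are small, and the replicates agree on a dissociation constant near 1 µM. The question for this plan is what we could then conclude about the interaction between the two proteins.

Let's start with what we're flowing over the chip. R416A disrupts the salt bridge that holds one nucleoprotein's tail loop in its neighbour. Could it also change PB2 binding? It would have to alter the binding surface or its accessibility substantially, but it targets the oligomerisation contact and leaves the overall fold largely intact. A modest shift is possible, while creating a saturable interaction from nothing is unlikely. Wild-type oligomers would introduce mixed sizes and avidity, so the monomer is the appropriate choice for a 1:1 measurement.

Next we ask whether the surface misleads us. Random amine coupling may hide some sites, but that mainly lowers capacity. If it produced populations with very different affinities, we would expect systematic residuals, and ours are small. Our top concentration is eight times the dissociation constant, giving about 89% occupancy, so the plateau is reasonably constrained. Reference subtraction, 300 mM salt and detergent also make nonspecific sticking an unlikely explanation.

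We can conclude that monomeric nucleoprotein binds the isolated 627 domain directly, with moderate affinity near 1 µM under these conditions, consistent with a single class of sites. We should report that value for R416A in this buffer, since affinity between whole polymerase and RNA-bound nucleoprotein oligomers may differ.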